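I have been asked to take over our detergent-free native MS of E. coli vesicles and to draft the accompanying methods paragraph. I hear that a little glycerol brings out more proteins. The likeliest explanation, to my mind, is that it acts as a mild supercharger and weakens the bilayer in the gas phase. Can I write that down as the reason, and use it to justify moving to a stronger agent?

I can state the effect flatly: at the same settings, these vesicles reveal many more protein species with glycerol than without. I cannot state my mechanism, because reduced aggregation in solution could explain the gain too. That also leaves me no basis for assuming a stronger agent would do better, although it remains an option. My paragraph will say that glycerol increases the number of species detected, possibly through mild supercharging or reduced aggregation. I will run the vesicles at about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol.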